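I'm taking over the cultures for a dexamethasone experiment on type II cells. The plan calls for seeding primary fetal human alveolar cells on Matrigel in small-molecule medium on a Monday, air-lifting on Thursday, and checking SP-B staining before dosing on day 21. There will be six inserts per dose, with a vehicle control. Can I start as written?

That Thursday step starts maturation barely three days in. If one cell type builds up later than its neighbours and favours the earlier conditions, such a quick changeover leaves it underrepresented.

Here that means the type II cells, which accumulate after the type I-like sheet closes, conceivably because they need it beneath them. I'd be dosing fewer target cells and might underestimate the response. SP-B could falsely reassure me, since nearly all these cells express it while immature.

So I'll revise the plan. Type II cells accumulate better submerged, and both chambers will stay filled until day 14, with feeds every two to three days. Then I'll lift for a week to mature junctions and surfactant production. Before dosing on day 21, I'll count type II cells on spare inserts with HTII-280.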